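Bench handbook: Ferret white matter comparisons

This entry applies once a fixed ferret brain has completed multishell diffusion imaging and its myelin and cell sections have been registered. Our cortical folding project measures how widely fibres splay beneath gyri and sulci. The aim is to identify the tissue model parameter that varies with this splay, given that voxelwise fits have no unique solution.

Analysing splay by itself can convincingly, but wrongly, suggest that extra-axonal space replaces axons wherever splayed tissue is also lightly myelinated.

1. Correlate area fractions and dispersions from both stains to reveal that overlap.
2. Extract each shell's l=0 and l=2 measures. Both explanations reduce l=2, so a small l=0 shift decides between them.
3. Regress these on all centred stain metrics together, with a baseline intercept. This is the critical step, because it keeps density's shift out of splay's coefficient.
4. Multiply that coefficient by splay's 0.1th to 99.9th percentile range to get Δy. Bootstrap its covariance C to capture uncertainty.
5. Perturb about 20,000 age-appropriate simulated tissues, swapping fractions pairwise to preserve their total. Learn each derivative's mean μ and covariance Σ given baseline.
6. Rank candidates by N(Δy; aμ, a²Σ + C), integrated over positive and negative amplitudes a and normalised.
7. Plot the winning prediction against Δy and rerun splay alone, because performance in ferrets is unestablished. Label poor matches unexplained, whatever their probability.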